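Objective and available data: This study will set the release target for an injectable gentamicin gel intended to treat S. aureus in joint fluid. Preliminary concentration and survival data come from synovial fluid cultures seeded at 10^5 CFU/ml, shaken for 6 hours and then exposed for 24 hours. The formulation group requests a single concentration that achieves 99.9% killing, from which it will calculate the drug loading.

Planned analysis: The target will be estimated separately for two aggregate sizes, since both occur in infected joints and may need different concentrations. Existing 6-hour data probably represent only 5–30 µm aggregates, whereas visible clumps develop by about 9 hours. Reported timings are inconsistent, so a local imaging pilot will establish when each size appears. Cultures will then be dosed at each stage, with killing calculated against dispersed counts taken at that dosing time. The higher killing concentration will guide loading. If either size never reaches 99.9% killing, no common target will be issued.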